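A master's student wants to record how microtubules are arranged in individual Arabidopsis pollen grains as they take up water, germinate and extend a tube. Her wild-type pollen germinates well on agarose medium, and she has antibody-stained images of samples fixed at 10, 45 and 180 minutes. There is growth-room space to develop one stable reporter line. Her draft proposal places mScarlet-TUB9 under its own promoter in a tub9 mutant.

**1. Which part of her recording is likely to fail?**

She will probably miss everything before germination. mScarlet-TUB9 can label tubes, but tagged tubulins remain largely diffuse in grains, even with native promoters in the matching mutants. The reason is unknown. A stronger promoter is unlikely to help, and EB1 fusions also fail to mark the arrays.

**2. What should she build?**

She should fuse mCherry to the N-terminus of the MAP4 microtubule-binding domain (MBD), drive it with LAT52 and transform wild-type plants. This labels both grains and tubes. She should verify the domain's source before ordering, then make a moderately fluorescent line homozygous, since binding domains can bundle microtubules.

**3. How will she know that the line is trustworthy?**

Results differ among laboratories, so she must see filaments at both stages and compare them with wild-type anti-β-tubulin staining, rejecting excess bundling. Filaments should vanish after about 15 minutes in 1.5 μM oryzalin. Germination, growth rate and fertility should be normal, although these cannot replace staining, because tubes grow almost normally without microtubules.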